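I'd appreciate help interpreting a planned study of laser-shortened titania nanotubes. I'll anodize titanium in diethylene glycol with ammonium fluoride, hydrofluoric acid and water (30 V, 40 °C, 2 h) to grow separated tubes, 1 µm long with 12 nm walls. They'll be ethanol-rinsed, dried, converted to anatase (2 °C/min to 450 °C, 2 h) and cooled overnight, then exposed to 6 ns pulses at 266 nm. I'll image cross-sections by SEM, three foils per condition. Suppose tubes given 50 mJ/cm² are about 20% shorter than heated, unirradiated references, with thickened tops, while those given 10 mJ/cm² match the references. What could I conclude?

Anatase absorbs strongly at 266 nm, so a 6 ns pulse deposits its energy mainly in the upper part of the tubes. Thin, separated walls shed that heat poorly, and above a threshold fluence the tips melt, retract and resolidify as thicker rims.

With 12 nm walls, it is reasonable to ask whether the furnace could have reshaped them first. However, a slow ramp to 450 °C normally crystallizes these tubes while preserving their form, and serious sintering generally needs higher temperatures. More decisively, your references had the same heating, so any shrinkage is already in your baseline. It cannot explain a difference that appears only at the higher fluence.

Provided the pattern holds across the three foils, you could conclude that 50 mJ/cm² irradiation shortens the annealed tubes by about 20%, or roughly 200 nm, with thickened tops consistent with melting and resolidification. At 10 mJ/cm² there is no change detectable by SEM, so the threshold for visible reshaping lies between those fluences under your exposure conditions.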